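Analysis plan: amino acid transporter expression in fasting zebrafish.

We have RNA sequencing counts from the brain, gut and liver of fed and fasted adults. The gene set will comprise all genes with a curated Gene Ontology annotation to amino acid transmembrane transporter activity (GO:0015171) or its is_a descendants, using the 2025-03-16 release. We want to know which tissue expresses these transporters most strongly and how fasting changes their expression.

We will review the terms before summing any counts. Curation supports a gene's link to a term, but says nothing about that term's link to its parent. This release places glutamate-gated ion channels (GO:0004970) beneath our root, although they conduct inorganic ions. Because these receptors are abundant in neurons, including them would inflate the brain total.

1. We will list the root and every is_a descendant, with definitions and directly annotated genes.
2. For each term supplying genes, we will ask whether its definition requires an amino acid to cross a membrane. We will trace failures toward the root to find the wrong link.
3. We will remove GO:0004970, any other misplaced term, and their descendants from the term list.
4. We will select genes by direct annotation to the remaining terms, since propagated gene sets may already contain the error. Genes with separate, valid transport annotations will stay.
5. We will tabulate families and domains to confirm that the receptors are absent and known carriers remain.

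The gene set will then be frozen for all tissue comparisons.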